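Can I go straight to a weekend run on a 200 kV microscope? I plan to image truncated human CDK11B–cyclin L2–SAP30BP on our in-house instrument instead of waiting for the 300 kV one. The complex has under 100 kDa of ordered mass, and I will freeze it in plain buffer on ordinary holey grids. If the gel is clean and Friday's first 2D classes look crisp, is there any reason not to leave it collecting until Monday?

Yes. This complex can show extreme preferred orientation on conventional grids, whatever the voltage. Clean gels and crisp classes don't guarantee enough views, and missing views smear the map. First take at least 500 movies through live 2D classification and 3D refinement. Since bias is expected, freeze one batch with and without 200 µM of its published 21-residue "cryo-peptide", and compare angular coverage at equal particle numbers. The recipe is workable, though the peptide's own contribution is unproven. Spend the weekend on grids with adequate coverage, choosing plain ones if they pass.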